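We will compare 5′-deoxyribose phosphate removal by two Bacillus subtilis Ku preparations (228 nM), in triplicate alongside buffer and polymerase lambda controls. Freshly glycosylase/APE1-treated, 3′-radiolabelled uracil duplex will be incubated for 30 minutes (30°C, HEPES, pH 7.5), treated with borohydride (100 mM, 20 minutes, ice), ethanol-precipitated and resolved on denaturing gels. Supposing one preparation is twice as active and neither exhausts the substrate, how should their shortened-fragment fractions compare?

The first competing reaction to consider is spontaneous loss of the 5′-deoxyribose phosphate, which gives the same shortened fragment as Ku. At pH 7.5 and 30°C in HEPES, its half-life should be hours or longer. Taking roughly 3 to 30 hours gives about 1 to 10% loss during your incubation. To swamp the comparison, the half-life would have to approach the 30 minutes of the assay, which is unlikely with fresh substrate. Your buffer lane measures this background, and polymerase lambda marks the product.

Borohydride does decompose quickly near neutral pH, but 100 mM is roughly a millionfold excess over a substrate in the nanomolar range. Freshly prepared, it should reduce the sugar early in the 20 minutes on ice, protecting it through precipitation and electrophoresis. Any small processing loss also appears in the buffer lane.

The other consideration is curvature as substrate is used. Ku at 228 nM is probably in excess, so conversion should be approximately first order. Doubling the rate would turn 10% conversion into 19%, 20% into 36%, and 40% into 64%. This compresses the ratio only modestly at low conversion.

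You should therefore see about twice the shortened-fragment fraction with the more active preparation after correcting for the buffer control, falling somewhat below twofold as conversion rises. If conversion is substantial, compare −ln(1 − f), where f is the background-corrected fraction of available substrate converted. The plan is sound as it stands.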